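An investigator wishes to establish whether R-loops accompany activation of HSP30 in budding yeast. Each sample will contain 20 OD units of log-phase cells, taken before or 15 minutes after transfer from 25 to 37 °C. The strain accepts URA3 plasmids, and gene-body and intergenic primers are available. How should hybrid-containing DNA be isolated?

The task involves carrying a possibly short-lived association out of the cell. Separation procedures give such associations time to break, so their abundance is understated. Small RNAs weakly bound to ribosomes illustrate this: they can emerge from a sucrose gradient apparently unattached unless the cells were adequately fixed.

Here the weak partner may be the new transcript paired with HSP30 DNA. Conventional S9.6 immunoprecipitation (DRIP) requires it to stay paired through extraction and digestion, and could make activation appear free of hybrids.

DRIP can give such a negative even when a constitutive locus is positive, probably because acutely induced hybrids are unstable. Its generality is unproven, but R-ChIP is the safer choice. Express FLAG-tagged RNase H1 from a tet-off promoter, removing doxycycline 16 hours before harvest. Before pelleting, fix at culture temperature for 10 minutes in 1% formaldehyde with 100 mM potassium phosphate, pH 7.5. Quench, lyse, shear and immunoprecipitate FLAG. Score HSP30 as positive only if enrichment climbs after the shift and exceeds both the intergenic amplicon and an induced empty-vector culture.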